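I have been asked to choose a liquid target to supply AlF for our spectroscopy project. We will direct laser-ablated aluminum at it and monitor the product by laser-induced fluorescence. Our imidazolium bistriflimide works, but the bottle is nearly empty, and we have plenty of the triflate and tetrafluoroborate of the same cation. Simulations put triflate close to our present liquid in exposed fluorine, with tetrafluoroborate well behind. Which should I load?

That ranking tempts me toward triflate, but the anion can shift AlF yield more than tenfold even when the CF₃ groups are similarly exposed. I should expect triflate to give a tenth of our usual signal or less, and tetrafluoroborate roughly to match it. So I will try tetrafluoroborate first. Those expectations rest on thin evidence, so I will save the remaining bistriflimide as a reference, alternate each candidate with it at identical fluence, and divide the delay-integrated signals. My choice will follow those measured ratios.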